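Is a matched control necessarily an unaffected one? Horse skin that is shaved and scrubbed for injection can look healthy while carrying microscopic ulcers for days. Saline sites are then damaged too, and a formulation's harm can disappear against them.

Similarly, genetically normal mouse fetuses can develop poorly when their parents carry a disabled Dio3 gene, possibly for hormonal reasons. Their mutant littermates look unremarkable beside them. In both cases, shared circumstances imitate the effect under test.

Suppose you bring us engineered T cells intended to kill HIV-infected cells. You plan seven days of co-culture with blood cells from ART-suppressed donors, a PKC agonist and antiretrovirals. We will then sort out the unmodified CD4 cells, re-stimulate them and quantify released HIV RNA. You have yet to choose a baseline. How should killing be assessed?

Your targets need a strong preparation, and preparation that mimics success leaves less success to detect. The agonist, like the scrub or the shared pregnancy, would reach matched controls too, so effective killers could appear weak.

In bispecific antibody assays, PKC agonist alone lowers re-stimulated RNA in some donors, by an unresolved mechanism. We suspect the same in your co-cultures. For every donor, supply replicates of vehicle, agonist alone, agonist with irrelevant-target T cells, and agonist with your product. Compare the last two for activity. Where the first two show a drop beyond replicate noise, report a negative result as inconclusive.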